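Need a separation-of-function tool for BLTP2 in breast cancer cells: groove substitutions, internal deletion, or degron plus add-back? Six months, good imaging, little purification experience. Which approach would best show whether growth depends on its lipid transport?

I'd use degron plus add-back, with groove substitutions as the key add-back. Depletion alone only shows that cells need BLTP2, and an internal deletion changes its length and possibly its folding, so neither isolates transport.

Spend the first two months confirming that your line needs BLTP2 and tagging all alleles with dTAG at the C terminus, away from the N-terminal membrane anchor. Check that tagging preserves growth and that 100 to 500 nM dTAGV-1 clears the protein. Run CRISPRi in parallel as your fallback, since extra gene copies can make complete tagging difficult.

Meanwhile, use AlphaFold to design three or four mutants, each replacing a band of inward-facing hydrophobic residues with charged ones. The coding sequence is nearly 7 kb, so piggyBac is easier than lentivirus. Compare empty vector, wild type and mutants in pools sorted for near-endogenous expression, keeping only mutants with normal abundance and contact-site localization.

Then follow growth for seven to ten days, and measure a lipid readout within the first day or so, before cells become sick. Plasma membrane PE is a sensible candidate, although surface probes such as duramycin see only the outer leaflet.

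If two well-localized mutants fail both assays while wild type rescues, growth needs those residues for something beyond targeting. That fits transport, but groove substitutions might also weaken membrane tethering, which normal localization doesn't exclude. Whether they do in BLTP2 is uncertain, so ask a biochemistry collaborator early to compare both tethering and transfer with wild type. Unless tethering proves intact, say that impaired tethering remains possible.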